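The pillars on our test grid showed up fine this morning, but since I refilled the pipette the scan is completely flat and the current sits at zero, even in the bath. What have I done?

Most likely you have trapped an air bubble in the pipette, or the silver wire no longer reaches the solution. Either breaks the circuit and gives zero current. The scan is flat because the feedback has no signal to follow, and the software may think it is already at the surface.

Retract well clear of the grid, take the pipette out and look at it under magnification. If there is a bubble or an empty taper, hold it tip down and flick the shank gently, then give it a few minutes to fill. Backfill with the filling needle pushed right down to the shoulder, using filtered electrolyte such as PBS, and check that you didn't pick up the water bottle. When you remount it, make sure the chlorided part of the wire is several millimetres into the liquid and the holder is dry.

If the fill looks good, check what you might have disturbed. The bath electrode must be submerged and plugged in, the holder seated in the headstage, and the wire unbroken and touching its contact pin. Confirm that the bias is still on, typically 100 to 200 mV, and that the amplifier isn't in a zero or standby mode.

The quickest way to separate these is to dip both electrodes directly in the bath, without a pipette, and briefly apply a few millivolts. A large or saturated current means the circuit works and the pipette is at fault. If it stays at zero, suspect a wire, connection or setting, and try the amplifier's model cell if you have one.

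If the pipette is the culprit and five minutes of flicking doesn't help, use a fresh one, since tips readily clog with dried salt while out of the bath. A 100 MΩ pipette should give about 2 nA at 200 mV. Once the current is steady, reset the setpoint and approach from well above the grid, as the tip position will have changed.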